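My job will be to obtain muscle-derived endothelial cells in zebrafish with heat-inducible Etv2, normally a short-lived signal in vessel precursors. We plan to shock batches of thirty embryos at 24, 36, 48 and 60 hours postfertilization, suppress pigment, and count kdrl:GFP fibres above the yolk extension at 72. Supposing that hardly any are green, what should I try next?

Before adding anything, I notice that the plan already pushes hard and has no gentle arm. When a process has an optimum, too much and too little both give a poor yield, and the usual rescue may deepen the failure. People isolating nuclei from frozen shrimp digestive gland face this. A low count looks like incomplete release, when the detergent is probably destroying nuclei that thawing had already freed.

My first shock would be the thaw, and the other three the detergent. If I read dark fibres as underdosed, I would add shocks and eventually abandon a working line.

Etv2 delivered repeatedly can wipe out the response to a single pulse. One shock gives robust ectopic signal, and these four give essentially none, though the mechanism is unresolved. Fast muscle stops responding after about 30 hours, so later pulses recruit nothing.

I'll try one 30-minute shock at 38.5°C at 24 hours, beside two and four, with heated siblings lacking inducible Etv2. At 72 hours I'll also score native vessels and cardiac edema. Because cultured human cells convert under continuous ETV2, any follow-up in them should include several unbroken days, with and without withdrawal.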